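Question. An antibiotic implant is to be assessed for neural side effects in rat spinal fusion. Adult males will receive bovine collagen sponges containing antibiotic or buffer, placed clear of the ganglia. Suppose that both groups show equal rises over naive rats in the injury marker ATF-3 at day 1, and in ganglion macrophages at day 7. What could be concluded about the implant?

Model answer. The two operated groups share a material as well as an operation. An effect common to both arms cancels, so their agreement cannot show that either is unaffected. Likewise, malaria parasites engineered for switchable depletion of a transport protein can transport poorly in both switch positions, possibly because expression is never fully restored. The protein looks unimportant until the unmodified parent is measured.

Here the missing reference is an operated rat with no sponge. Naive rats cannot substitute, since they lack both surgery and implant. Blaming the operation for the whole rise would risk clearing the implant wrongly.

A collagen sponge with only buffer can recruit macrophages to nearby ganglia and nerves, probably without contact. Raised ATF-3 does not establish a surgical explanation, since surgery alone can induce it equally while fewer macrophages accumulate. We can conclude only that macrophages rose in both groups, with no detectable addition from the antibiotic, and that the soaked sponge is a likely contributor. To separate it from surgery, add an identically operated group without an implant, and compare day 7 counts per area in ganglion and nerve.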